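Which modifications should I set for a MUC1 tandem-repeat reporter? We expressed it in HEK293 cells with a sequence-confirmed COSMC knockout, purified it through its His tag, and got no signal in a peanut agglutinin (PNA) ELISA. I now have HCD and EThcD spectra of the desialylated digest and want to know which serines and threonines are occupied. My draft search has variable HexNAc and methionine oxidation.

Best answer: Your reporter comes from cells that lack a chaperone but keep the core 1 synthase gene, C1GALT1. Minor core 1 can persist, detectable by MS despite a negative PNA ELISA, and your draft would miss it.

Allow both HexNAc (Tn, +203.0794 Da) and Hex1HexNAc1 (core 1, +365.1322 Da) on Ser/Thr, including mixtures on one peptide. Results differ between labs, so check your spectra for precursors 162.0528 Da above the all-Tn forms that also yield m/z 366.140. If core 1 must be absent, knock out C1GALT1 and verify the product.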